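At a glance, I would have taken all the light from an enzyme-activated tumor probe as evidence of enzyme. Yet the intact probe glows as well, and when left unwashed it makes healthy tissue look active. Where the two forms differ in spectrum, they can be separated computationally. My note: an emitter assumed to be dark still gets counted.

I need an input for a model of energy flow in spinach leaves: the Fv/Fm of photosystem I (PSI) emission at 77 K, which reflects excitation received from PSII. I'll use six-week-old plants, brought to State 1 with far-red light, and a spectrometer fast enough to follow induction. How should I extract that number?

Here again two sources share a stretch of spectrum, and I want only one. PSII is my intact probe, supposedly dark in the far red. Its Fv/Fm is about 0.8 against roughly 0.2 for PSI, so a 15% admixture would give me 0.29, and my model would send too much energy to PSI.

The imagers can record their unwanted component on skin. I have no such reference, since templates from isolated PSII particles fit leaves poorly. What is known is that leaf PSII trails off smoothly, more slowly than the PSI band. Its share is smallest around 750 nm and grows again towards 780 nm.

So I'll first plot R = Fv/Fm over 730–780 nm and take the trough as my cleanest PSI reading, though still an upper limit. Using the Fm spectrum and R at 690 nm, I'll fit R = γR690 + (1 − γ)RI, with PSII share γ = (a + bλ)/Fm. RI goes into the model, provided the fit follows the trough and RI lies below every measured R.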